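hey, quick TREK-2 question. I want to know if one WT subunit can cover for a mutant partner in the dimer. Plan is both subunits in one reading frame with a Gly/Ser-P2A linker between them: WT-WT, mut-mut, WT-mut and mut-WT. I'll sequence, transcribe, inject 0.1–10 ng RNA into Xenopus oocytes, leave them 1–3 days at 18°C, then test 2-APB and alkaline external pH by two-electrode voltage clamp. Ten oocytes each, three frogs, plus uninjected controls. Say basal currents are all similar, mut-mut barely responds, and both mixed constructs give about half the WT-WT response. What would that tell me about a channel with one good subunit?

The RNA encodes both subunits together, but the link is lost at translation. P2A makes the ribosome skip a peptide bond, and it works efficiently in Xenopus, so most subunits emerge as separate proteins. They can then pair with products of other translation events before reaching the membrane, where the clamp sums all their currents.

With equal expression and random pairing, either mixed construct gives roughly one quarter WT-WT, one half heterodimer and one quarter mut-mut. Full rescue within heterodimers would give about 75% of the WT response, no rescue 25%, and half-responsive heterodimers 50%. However, preferential homodimer formation also pulls the result towards 50%, whatever heterodimers do. Random pairing is plausible, but neither similar basal currents nor agreement between orientations establishes it.

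The half-sized response therefore describes a mixed population and does not directly measure a channel with one good subunit. It suggests partial cover only if pairing is random and surface delivery is equal. To answer the question, replace P2A with a continuous Gly/Ser linker, confirm dimer-sized protein by western blot, and repeat both stimuli. A half response then would show that one WT subunit supports partial activation but cannot fully cover for its partner.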